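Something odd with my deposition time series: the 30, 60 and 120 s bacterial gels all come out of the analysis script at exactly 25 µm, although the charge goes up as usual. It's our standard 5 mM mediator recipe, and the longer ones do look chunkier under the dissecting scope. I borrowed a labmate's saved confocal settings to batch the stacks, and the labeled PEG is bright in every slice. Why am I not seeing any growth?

Your stacks are almost certainly ending inside the gel. Bright PEG in every slice means you never reached the surface, so the script is probably reporting your labmate's 25 µm scan range. Check the z range in the metadata to confirm.

Reimage a 120 s gel, starting just below the electrode and finishing about 20 µm into dark buffer. Use that range for the series, with roughly 2 µm steps and ideally a water immersion objective to limit depth distortion. The old stacks only give lower bounds.

If the stacks are already deeper than 25 µm, look for a slice limit in the script too. If you run out of working distance, use a longer-reach objective or a calibrated side view of the wet gel.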